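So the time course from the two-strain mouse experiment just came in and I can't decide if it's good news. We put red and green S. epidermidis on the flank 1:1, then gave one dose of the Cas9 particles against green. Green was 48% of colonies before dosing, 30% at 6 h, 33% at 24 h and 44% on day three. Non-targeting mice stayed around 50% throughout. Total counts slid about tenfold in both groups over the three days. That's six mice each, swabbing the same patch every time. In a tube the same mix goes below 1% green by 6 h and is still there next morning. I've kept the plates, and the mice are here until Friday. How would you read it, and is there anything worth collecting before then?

I'd call it modestly good news. The particles appear to work on skin, but one dose kills only part of the population. Going from 48% to 30% green means the green to red ratio fell by a little over half, compared with at least 99% in the tube. The tenfold slide in both groups probably reflects poor persistence plus repeated swabbing.

The rebound is less clear. My first guess is that you killed accessible surface cells, and later swabs increasingly sampled sheltered cells, perhaps from follicles, that were still near 1:1. Green survivors could also have regrown into vacated space. Resistance is less likely given the lasting suppression in the tube. Plot the log ratio for each mouse to check that the dip and return are consistent.

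From the saved plates, pick about 20 to 30 green colonies across the treated mice at 24 hours and day three, and rechallenge them alongside the parent strain and control isolates. If they remain sensitive, work on delivery. If they don't, check adsorption and sequence the target.

Before Friday, if your protocol allows, redose three mice per group and swab just before and six hours after. A second dip would support repeated dosing, while no dip with sensitive isolates would suggest sheltered or inactive cells. If you dosed in plain buffer, quick drying may have limited killing, since the cells probably need to stay moist to express Cas9. To check, give the other three per group the same dose in a preservative-free hydrogel and look for a deeper dip.

Above all, collect the skin at the endpoint. Take a final swab, then excise the patch, homogenize half for red and green counts, and fix and freeze half for fluorescence sections. More green in tissue than in the swab, relative to red, would support a protected reservoir, especially soon after redosing.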